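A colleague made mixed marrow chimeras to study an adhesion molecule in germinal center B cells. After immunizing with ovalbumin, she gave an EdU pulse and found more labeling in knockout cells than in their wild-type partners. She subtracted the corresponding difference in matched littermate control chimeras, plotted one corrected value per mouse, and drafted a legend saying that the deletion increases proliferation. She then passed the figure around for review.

Wild-type cells can divide less when their neighbors compete better, so her corrected values might mostly show a wild-type loss. They support only a relative advantage.

She should replot EdU labeling for all four populations and estimate two differences between the chimera groups, with confidence intervals across mice: knockout minus littermate, and knockout's partner minus littermate's partner. A positive first difference supports increased proliferation under competition, while a negative second indicates suppressed neighbors. Evidence for such suppression comes from a single receptor, so she should measure it before rewriting the legend.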